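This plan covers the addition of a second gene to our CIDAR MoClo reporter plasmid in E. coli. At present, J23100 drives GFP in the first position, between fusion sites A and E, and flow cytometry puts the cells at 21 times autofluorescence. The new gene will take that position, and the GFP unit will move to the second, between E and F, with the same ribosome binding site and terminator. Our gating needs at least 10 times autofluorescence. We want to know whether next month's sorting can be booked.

Booking will wait for a measurement. The move changes the four-base scar beside J23100, within DNA that RNA polymerase contacts, and this promoter is roughly tenfold weaker behind E than behind A. For brightness B and an f-fold drop, the expected signal is 1 + (B - 1)/f. Here that is 1 + 20/10, or about 3 times autofluorescence, well below our requirement.

Our first choice is to leave GFP behind A and place the new gene second, checking its expression there. If GFP must move, we will screen spacers behind E, since one merely designed to be neutral may also alter expression.

We will insert 36 random bases between scar and promoter by inverse PCR, using two 5'-phosphorylated primers with 18 degenerate bases each, followed by DpnI digestion and blunt ligation. About two 96-well plates of clones will be compared with the original plasmid by geometric mean fluorescence. Matches will be retested, sequenced and checked behind a second junction. Polymerase can reach beyond the spacer, so we will measure the finished plasmid before booking.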